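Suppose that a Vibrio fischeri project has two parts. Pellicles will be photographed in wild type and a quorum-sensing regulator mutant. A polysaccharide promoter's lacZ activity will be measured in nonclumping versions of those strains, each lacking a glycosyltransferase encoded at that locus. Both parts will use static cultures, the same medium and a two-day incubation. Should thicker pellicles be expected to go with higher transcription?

The trait and its proposed explanation are being measured in different genetic backgrounds. Whenever a strain is altered to make an assay possible, the alteration may supply part of the result. Fly researchers encounter this with repo-GAL4, a stock for expressing genes in glia. Even without the intended blocking transgene, it can arrest the disassembly of pupal nerve-muscle junctions, by an unknown route.

Here the enabling alteration is the glycosyltransferase deletion. Analogy cannot give its effect, but for one regulator and promoter the pattern is known: activity roughly doubles on losing the regulator in matrix-defective cells, and hardly moves in intact ones. Photographs and reporter could thus agree beautifully, suggesting a transcriptional explanation that does not hold in the photographed cells.

Put the same reporter into the two pellicle-forming strains and assay all four together. Collect and homogenise whole cultures, normalising every strain to total lysate protein if clumps remain. Compare fold changes through the interaction term of a two-way ANOVA on log activity. If only the nonclumping pair responds, rebuild those strains to exclude secondary mutations. Should the difference persist, report it as background dependent, and interpret the pellicles using the intact pair.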